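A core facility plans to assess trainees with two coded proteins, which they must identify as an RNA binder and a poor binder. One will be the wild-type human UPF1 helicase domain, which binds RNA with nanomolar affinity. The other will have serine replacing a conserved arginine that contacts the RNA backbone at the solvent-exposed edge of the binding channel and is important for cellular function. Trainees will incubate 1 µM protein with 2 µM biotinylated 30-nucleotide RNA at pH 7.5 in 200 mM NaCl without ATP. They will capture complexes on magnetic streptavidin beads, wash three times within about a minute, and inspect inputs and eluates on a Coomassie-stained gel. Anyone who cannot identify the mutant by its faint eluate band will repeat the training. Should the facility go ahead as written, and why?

What must hold for this assessment to be fair? The mutant must give a visibly fainter band when a trainee does everything correctly.

Do conservation and cellular importance establish that? No. The arginine could matter for translocation or coupling to ATP hydrolysis while contributing little affinity. UPF1 grips several nucleotides through many contacts, and losing one at a solvent-exposed edge may cost little, although pull-down results for such mutants are mixed across labs.

Would I see a moderate loss during incubation? Free RNA cannot fall below about 2 − 1 = 1 µM. With an illustrative dissociation constant of 10 nM, the bound fraction of protein is at least 1,000/(1,000 + 10), or 99%. Weakening binding tenfold gives 1,000/(1,000 + 100), or 91%. I could not distinguish those by Coomassie staining.

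Could the washes reveal the difference? They might, because 200 mM NaCl weakens electrostatic binding and a faster-dissociating mutant would escape into the discarded buffer. But no dissociation rate is given, the washes last only a minute, and protein can rebind to densely packed RNA on the beads. A slow trainee might even see a clearer difference than a proficient one.

Might the wild type fail instead? I doubt it. UPF1 binds RNA well without ATP, and micromolar protein should be readily visible at ordinary reaction volumes. The inputs would expose unequal loading, but cannot show that the mutant is a poor binder.

Should the facility proceed, then? I would not go ahead as written. I expect substantial, possibly indistinguishable bands from both proteins, with moderate confidence because the wash kinetics are unknown. Have an experienced operator first run the coded pair repeatedly under these exact conditions, including beads without RNA. Grade trainees only on a pair that gives an unmistakable difference, replacing the mutant with a verified poor binder if necessary.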